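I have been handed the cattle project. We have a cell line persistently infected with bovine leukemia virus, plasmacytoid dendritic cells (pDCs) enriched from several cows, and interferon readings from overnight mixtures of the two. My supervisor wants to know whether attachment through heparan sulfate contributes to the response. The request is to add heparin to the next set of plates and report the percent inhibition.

These readings arise when pDCs encounter viral material, either floating in the medium or presented on another cell. That distinction matters most here. A competitor that coats free virions may never reach those embedded in a surface matrix, and heparin's long, charged chains could instead tie the matrix to a pDC. With intact HTLV-1-infected cells, I would predict more contacts and more interferon. Support for that is slim and the bridging is inferred, so for this bovine relative I will leave the direction open and report a signed change.

First I need to establish what the pDCs are sensing. I will compare direct co-culture with infected-cell supernatant and a 0.4 µm transwell. A soluble TLR7 agonist, with and without heparin, will show whether the pDCs work and whether heparin changes their responsiveness.

Then I will mix about 20,000 cells of each type, titrate heparin around 50 U/mL, and read interferon at 20–24 hours. Each cow gets its own untreated control, always with the same infected line.

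Parallel low-adherence wells will contain fluorescent infected cells. At 4–5 hours I will harvest gently, fix, and stain with a validated bovine pDC marker in place of human CD123. I will collect about 8,000 imaging cytometry events and inspect the pairs. At a constant input ratio, conjugate frequency is conjugates / (conjugates + single pDCs + single infected cells).

If these cells carry a virus-bearing matrix, I will isolate it without heparin, which might loosen it, and add heparin only at stimulation. A rise there would mean cell pairing is not the whole story.

Transmission gets a separate reporter assay, since it need not follow sensing. I also want the matching envelope receptor-binding domain as an inhibition control, once validated here.

If conjugates and interferon both climb while the agonist response stays put, I will report support for adhesion. A lack of inhibition would not rule out heparan sulfate involvement.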